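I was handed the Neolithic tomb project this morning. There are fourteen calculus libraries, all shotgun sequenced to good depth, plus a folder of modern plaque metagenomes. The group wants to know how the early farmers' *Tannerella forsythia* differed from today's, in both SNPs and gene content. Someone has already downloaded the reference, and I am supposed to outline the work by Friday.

What would an alignment actually tell me? Reads settle on the closest genome offered, so coverage shows only that something related was present. Damage shows only that it is old. In material this age, it could easily be *Candidatus* Tannerella abscondita, which has neither prtH nor forsylisin. I would see extra SNPs and two missing virulence genes, and be tempted to describe an ancestor.

So I need genomes built without a reference. I will assemble and bin library by library, requiring at least 50% completeness and under 10% contamination, and preferring 90% and 5%. My comparison set must include unnamed *Tannerella* assemblies, ancient and modern, or I could overlook the very relative that worries me. I will run dRep at 95% average nucleotide identity and see whether marker trees recover the same groups. Plotting quality beside the tips should expose groups formed by poor assemblies.

After that I can pick references and compare periods within each species. Forsylisin assembles inconsistently, so I must check its absence against reads and never use that absence to name a species.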